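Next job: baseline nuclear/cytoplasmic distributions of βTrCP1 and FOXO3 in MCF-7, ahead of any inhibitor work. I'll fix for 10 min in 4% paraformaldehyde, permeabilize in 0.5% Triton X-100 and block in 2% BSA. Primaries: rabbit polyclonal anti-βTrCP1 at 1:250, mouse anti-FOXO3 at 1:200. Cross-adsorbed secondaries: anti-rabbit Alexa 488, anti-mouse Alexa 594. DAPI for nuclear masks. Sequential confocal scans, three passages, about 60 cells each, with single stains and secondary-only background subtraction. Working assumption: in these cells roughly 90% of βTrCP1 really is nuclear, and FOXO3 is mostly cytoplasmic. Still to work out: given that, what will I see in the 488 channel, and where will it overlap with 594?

Let's turn the assumed distribution into brightness. If the nucleus occupies roughly a third of the cell and holds 90% of the βTrCP1, its concentration is about 18 times that in the cytoplasm. Background and blur will reduce the measured contrast, but we have plenty to spare.

Now suppose we got the location wrong despite clean controls. The step they cannot check is what the primary binds, since an off-target cytoplasmic protein would pass both the single-stain and secondary-only tests. To erase our nuclear contrast, though, it would need to contribute more fluorescence than all the real βTrCP1 combined. Nothing here suggests such a poor antibody. A smaller contribution could inflate the faint cytoplasmic signal, so we would want a knockdown before making a claim about that pool specifically.

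Could we instead have lost or hidden the nuclear protein? Ten minutes in 4% paraformaldehyde crosslinks it before detergent arrives, and 0.5% Triton gives good nuclear access. We would need to miss well over 90% of that pool to flatten the picture, which is unlikely.

We should therefore see bright 488 signal within the DAPI masks, probably with darker nucleoli, and faint cytoplasm. The 594 channel will be largely the reverse, giving green nuclei surrounded by red cytoplasm. Overlap will be limited to the minor FOXO3 pool in the nucleus and weak βTrCP1 signal in the cytoplasm, reflecting shared space without establishing binding. The protocol should give us a suitable baseline as planned.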